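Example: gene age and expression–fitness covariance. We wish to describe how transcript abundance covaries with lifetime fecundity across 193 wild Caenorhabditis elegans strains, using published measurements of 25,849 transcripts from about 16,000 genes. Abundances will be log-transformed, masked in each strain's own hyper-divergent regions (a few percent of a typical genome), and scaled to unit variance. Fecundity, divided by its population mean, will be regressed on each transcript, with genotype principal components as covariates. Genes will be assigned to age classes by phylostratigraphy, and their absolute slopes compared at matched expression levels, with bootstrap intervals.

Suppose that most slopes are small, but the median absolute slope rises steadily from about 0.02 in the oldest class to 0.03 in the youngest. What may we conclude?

Each slope gives the proportional change in fecundity per standard deviation of log expression, so the medians correspond to about 2% and 3%. Matching addresses the tendency of young genes to be weakly expressed, and the principal components adjust for broad ancestry.

Absolute slopes grow with sampling error, so we should consider whether masking, which falls more often on young genes, could create the trend by reducing their sample sizes. Error scales roughly as one over the square root of the number of strains. Even if the slopes were pure noise, a 1.5-fold rise would require the typical young gene to lose more than half of the 193 strains. Masking a few percent of each genome might do that at exceptional loci, but is very unlikely to do so across an age class.

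With bootstrap intervals supporting the rise, we may conclude that expression covaries weakly with laboratory fecundity overall, and somewhat more strongly for younger genes than for older genes expressed at similar levels.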